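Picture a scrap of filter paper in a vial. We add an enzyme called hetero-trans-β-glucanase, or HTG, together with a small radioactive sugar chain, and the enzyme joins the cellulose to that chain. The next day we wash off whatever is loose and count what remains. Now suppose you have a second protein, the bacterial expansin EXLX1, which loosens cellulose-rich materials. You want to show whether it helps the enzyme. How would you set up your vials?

Most of you would look up the enzyme's optimum, find pH 5.5 and use it. You would get lovely counts and almost no difference between your vials. Expansin's help is insignificant just there. It is moderate at pH 6 to 6.8 and strongest at 4.5. We cannot explain that dip, and support for it is narrow, covering just this protein pair in vitro.

So ask where the difference shows best. Set up triplicates with expansin and with plain buffer at each of those four values. Subtract what you get with inactive enzyme, then divide the expansin counts by the buffer counts. Take the pH where that ratio is reproducibly highest and the signal comfortably clears background. Expect that to be 4.5.

Now, might any protein have helped? It might, because HTG appears to get stuck on cellulose, and spare protein can prevent that. This is why every vial gets bovine serum albumin, at 0.33 milligrams per millilitre. Add much more albumin as a check, and a true expansin effect will still be there.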